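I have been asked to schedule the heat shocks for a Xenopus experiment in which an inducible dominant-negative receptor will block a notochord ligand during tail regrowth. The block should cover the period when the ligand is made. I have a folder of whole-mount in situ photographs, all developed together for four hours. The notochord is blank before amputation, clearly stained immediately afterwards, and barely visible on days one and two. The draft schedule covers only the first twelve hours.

That schedule depends on the transcript being gone by day one, and I can't tell that from these pictures. The only well-stained notochords are the ones with an open end. Reagents cross into this tissue badly, and epithelium covers the cut within a day. If expression continues under that cover, we could lift the block too soon and wrongly decide that the ligand is dispensable.

I need a repeat tuned to the closed stumps before I choose any dates.

I'll pilot the digestion on healed tails, starting with proteinase K at 10 µg/mL at room temperature. I want a concentration and temperature that bring up the notochord without destroying the blastema or wound epithelium. Days one and two will then get a 15-minute digestion, washes of 10 minutes each in PBS with 0.2% Tween, and roughly 24 hours in BM Purple with levamisole. Sense-probe siblings go alongside, and if they darken I'll shorten development. Newly cut tails will be my positives under both the old and new conditions, even if the latter saturate.

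The blank uncut animals bother me too, and sense probes can't reveal a failure to penetrate. I'll fix some intact tadpoles and open their tails afterwards. Staining with antisense alone would mean the transcript is there before injury, in which case we should consider starting the block before surgery.

How far can I trust the recipe? Its support is qualitative, from two related, weakly expressed genes in a single lab, and the three extensions haven't been separated. It may not even out access, so I won't pick a peak by color. I'll verify any onset or shutoff by cutting sections and then hybridizing them, or with a reporter if we have one. Stump qRT-PCR will add an overall trend, with other tissues mixed in.

If the notochord is still positive on day two, the heat shocks must keep the block going at least that long.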